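Even short RNAs, which hardly need the equine viral protein Rev to cluster, go unexported when Rev carries the anti-clustering mutation L95D. The reason is that the mutant also fails to localize properly to the nucleus. Without checking its location, I would have blamed clustering for everything.

My other reading concerns an enzyme that charges transfer RNA with isoleucine. Disabling its error-correcting site can slow charging at a distant site, by an unknown route. The E. coli enzyme's transfer step escapes this, so one species is a poor guide to another.

I see a common pattern, if no common mechanism: the supposedly untouched function needs measuring.

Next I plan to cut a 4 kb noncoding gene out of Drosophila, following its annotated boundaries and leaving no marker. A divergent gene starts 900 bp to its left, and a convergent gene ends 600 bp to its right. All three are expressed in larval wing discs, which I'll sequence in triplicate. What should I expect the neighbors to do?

What am I assuming is untouched? For Rev it was location, for the enzyme it was charging speed, and for me it is where transcripts end. My cut could remove termination signals on both strands while missing promoters absent from the annotation. A leftward RNA could then enter the divergent gene in the sense direction and raise its counts. A rightward one could enter the convergent gene as antisense and perhaps reduce it. I might get left up and right down, and invent two regulatory roles.

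That is only a suspicion. I don't know whether such extensions would arise in flies, or whether they would change the neighbors' expression.

To settle whether extensions occur, I'll keep strand information and plot both genotypes across all three genes before opening the differential expression table. I'll mark real starts and ends in wild type, then see whether mutant coverage drops to background short of each neighbor. Anything crossing the junction gets strand-specific RT-PCR. If it reaches a neighbor, I'll hold off on regulation and build a second allele with a terminator facing that transcript.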